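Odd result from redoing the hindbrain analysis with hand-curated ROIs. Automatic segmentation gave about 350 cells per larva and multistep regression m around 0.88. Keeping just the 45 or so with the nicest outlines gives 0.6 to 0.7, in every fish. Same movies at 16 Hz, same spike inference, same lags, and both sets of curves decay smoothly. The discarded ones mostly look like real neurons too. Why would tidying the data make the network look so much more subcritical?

Most likely, 45 cells is too few. Multistep regression tolerates spikes missed at random, but imaging follows a fixed subset of neurons and sums their spikes into slow frames. Together these bias m downward, even with perfect spike inference, and the bias can be severe below roughly 100 cells, though that threshold depends on the network. Inference noise can add to it. Private variance grows with cell number and shared variance roughly with its square, so 350 cells can show the network's decay (about 490 ms here) while 45 mostly show their own faster fluctuations (120 to 175 ms).

To check, I'd do these in order:

1. Draw 100 random sets of 45 from the automatic ROIs. If they also give 0.6 to 0.7, cell count explains it. Repeat with 90, 180 and 300 to see whether m plateaus.
2. Split the curated cells into two disjoint groups and fit the lagged cross-covariance of their sums, averaged over splits. This removes private noise, though m may not recover fully.
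3. If random sets stay near 0.88, suspect selection. Crisp outlines can favour bright, overexpressing or weakly coupled cells, so compare event rates and locations.
4. Check whether neuropil or motion is inflating the automatic estimate, since both survive the split test. Refit after regressing out background and registration shifts.

For the final analysis, I'd keep every plausible neuron, remove only junk and duplicates, and compare fish at one count on the plateau, averaging over random draws. Matching everyone at 45 won't do, because the bias also depends on the true m. If 350 cells hasn't reached a plateau, treat m as a probable lower bound and report the cross-covariance estimate alongside it.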